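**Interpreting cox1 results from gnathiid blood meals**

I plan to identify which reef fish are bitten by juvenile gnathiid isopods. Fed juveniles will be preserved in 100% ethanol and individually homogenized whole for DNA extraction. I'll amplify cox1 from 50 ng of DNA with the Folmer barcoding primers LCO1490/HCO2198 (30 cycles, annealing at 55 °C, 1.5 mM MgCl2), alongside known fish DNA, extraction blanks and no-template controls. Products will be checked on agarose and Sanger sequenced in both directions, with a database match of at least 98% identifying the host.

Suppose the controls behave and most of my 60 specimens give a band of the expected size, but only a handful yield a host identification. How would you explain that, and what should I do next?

Folmer barcoding was developed to identify invertebrates from their own tissue. It relies on one species supplying nearly all the amplifiable template, because the primers are deliberately broad and Sanger sequencing reads the pooled product. A whole fed gnathiid lacks that property. It contains intact crustacean mitochondrial DNA alongside a fish meal that is being digested.

Competition from the isopod is therefore the main concern. Both templates give a product of about 710 bp, so the gel cannot distinguish them. Comparable amplification gives superimposed traces, while a severalfold isopod advantage gives a clean isopod sequence, possibly without a close database match. Such an advantage is readily produced by digestion or better primer matching. Annealing at 55 °C does not confer fish specificity, and the fish control contains no competitor.

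Missing fish references could also prevent identification, but would give clean, recognisably fish sequences below 98%. With many reef fishes barcoded, this is unlikely to explain most of 60 failures.

Most bands are probably gnathiid cox1 or mixtures, with the few successes coming from large, fresh meals. First inspect the chromatograms and search the clean reads without a taxonomic filter or identity cutoff. Then reamplify the existing extracts with fish-selective cox1 or 12S primers, validated against unfed gnathiids and fish DNA diluted into gnathiid DNA. A short amplicon will help with digested meals, and a gnathiid blocking primer or amplicon sequencing can resolve persistent mixtures. The present failures should not be read as absence of host DNA.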